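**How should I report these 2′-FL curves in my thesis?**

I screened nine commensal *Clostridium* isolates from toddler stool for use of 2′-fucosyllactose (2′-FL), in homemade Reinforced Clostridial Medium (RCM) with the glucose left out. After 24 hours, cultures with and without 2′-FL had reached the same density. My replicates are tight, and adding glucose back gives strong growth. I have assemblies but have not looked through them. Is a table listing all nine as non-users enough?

**Accepted answer**

For now, list them as "undetermined". Clostridia can look negative in RCM and still consume 2′-FL in another medium. Your replicates all share that possible bias, and glucose does not test the extra machinery needed for an oligosaccharide. What you most need is a second medium and a measurement of the sugar itself.

1. Search your assemblies for an intact GH95 1,2-α-fucosidase. Check for both a signal peptide and a fucosyllactose transporter, including its binding protein. GH95 with either makes the medium a good suspect. An intracellular enzyme without the transporter gives no such hint.

2. Run RCM alongside yeast-Casitone medium, which is YCFA without fatty acids. It contains 10 g/L Casitone and 2.5 g/L yeast extract, plus bicarbonate, cysteine, salts, haemin and vitamins. Use 1% 2′-FL. Include no-sugar, glucose and uninoculated controls and a known user in each medium.

3. Read growth for 48 hours to catch late starters. Within each medium, subtract the area under the no-sugar curve from the area with 2′-FL, and compare that difference with replicate scatter.

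4. Run all supernatants on thin-layer chromatography, even those from flat curves, beside uninoculated medium and 2′-FL, lactose and fucose standards. If lactose and fucose both accumulate, you have shown only cleavage. Fucose alone fits use of the lactose portion.

5. Compare acetate and butyrate with the no-sugar cultures to confirm fermentation.

6. Score each isolate separately. Write "user", with the medium and extent, when sugar loss comes with extra growth or acids in either medium. Write "use not detected", with the conditions, when 2′-FL stays intact in both while your known user consumes it.

Your isolates may still be negative. The evidence for this effect comes from one species and one sugar, and the mechanism is unknown, so only the retest will tell you.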